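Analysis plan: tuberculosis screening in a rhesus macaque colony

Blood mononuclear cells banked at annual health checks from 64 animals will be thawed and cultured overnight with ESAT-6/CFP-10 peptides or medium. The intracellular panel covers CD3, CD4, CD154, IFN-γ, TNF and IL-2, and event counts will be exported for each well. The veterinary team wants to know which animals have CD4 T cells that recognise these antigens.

The cells are thawed and then cultured overnight, conditions in which CD154 background can be high. Subtracting the medium well leaves counting noise and any non-specific activation caused by stimulation, so CD154 alone could label many unsensitised animals as responders.

The primary endpoint will therefore be CD4 cells expressing at least one of IFN-γ, TNF and IL-2. After inspecting each marker's unstimulated frequency, we will enter positive and total counts from each animal's paired wells into MIMOSA, a Bayesian mixture model. A responder must meet both a false discovery rate of at most 0.01 and a stimulated frequency at least three times background. Cells expressing only CD154 will be tabulated separately as being of unconfirmed specificity. Weak responses may be missed, so a negative call will not clear an animal of infection.

The concern about CD154 rests on limited human evidence, and laboratories disagree. We will check whether each readout separates macaques independently classified as positive or negative by interferon-gamma release assay, using identically processed samples from a comparable population.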